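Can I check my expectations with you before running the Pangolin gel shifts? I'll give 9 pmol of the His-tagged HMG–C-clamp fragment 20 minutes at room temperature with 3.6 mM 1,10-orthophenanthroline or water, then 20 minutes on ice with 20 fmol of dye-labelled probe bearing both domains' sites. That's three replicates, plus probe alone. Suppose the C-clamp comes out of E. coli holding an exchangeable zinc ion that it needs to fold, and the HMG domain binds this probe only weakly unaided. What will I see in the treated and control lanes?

Let's start with the amounts. In a reaction of roughly 10 to 20 µl, 9 pmol of protein is about 0.5 to 1 µM, so phenanthroline is in several-thousandfold excess. It binds zinc tightly, and since the ion is exchangeable, 20 minutes at room temperature should strip it and unfold the C-clamp. The chelator stays present on ice, so the clamp shouldn't recover its zinc. The HMG domain needs no metal and should remain folded.

Could the HMG domain shift the probe anyway, given the 450-fold excess of protein over DNA? With probe this scarce, occupancy depends on protein concentration relative to the dissociation constant. Weak binding may give a little complex, but such complexes also tend to fall apart during electrophoresis, so it shouldn't erase the contrast.

Across your three replicates, probe alone should give one fast-running band, and the water controls should show a strong shifted band with less free probe. The treated lanes should show a faint or absent shift, with most of the label back at the free-probe position.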